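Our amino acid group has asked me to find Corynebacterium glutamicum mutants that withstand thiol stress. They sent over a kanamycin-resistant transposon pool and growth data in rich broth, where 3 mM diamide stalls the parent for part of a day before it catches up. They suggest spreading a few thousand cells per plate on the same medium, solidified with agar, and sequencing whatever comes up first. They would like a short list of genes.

What catches my eye is that the 3 mM figure comes from a culture that stalled and then caught up. Thiols consume diamide, so those cells probably removed it by joint effort. A few thousand scattered cells cannot do that when the agar keeps replenishing it. With heat-shocked *Bacillus subtilis*, plates can need roughly a tenth of the broth dose, and a factor of two separates that from satellites below or no colonies above. I can't assume the same ratio for this organism, so I need to measure it.

1. I'll pour fresh kanamycin plates at 0, 75, 150, 300, 450 and 600 µM, adding 1.2 and 3 mM in case the gap is smaller. Diamide goes into cooled agar, and the plates stay dark.
2. I'll prepare and spread the cells exactly as for the full screen.
3. I'll choose the dose giving discrete colonies without satellites, provisionally reading at 40 hours and checking that the controls have grown by then. If only they grow, I'll reduce the dose. Prolonged incubation could give me spontaneous mutants.
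4. The pilot's yield will set the plate count. Cells screened equals CFU/mL on kanamycin alone × mL spread × plates, although siblings mean fewer independent insertions.
5. I'll pick early, midway and at the endpoint onto kanamycin plates without diamide.
6. Every pick gets a liquid retest, using 10 µL of density-matched overnight culture in 200 µL of broth with 3 mM diamide. I'll record time to OD600 0.5 over 30 hours, with at least three parental wells per plate.
7. I'll keep those beating the parental mean by more than one standard deviation, ranked by mutant time divided by parental time.
8. Finally, I'll map insertions and test clean deletions at several concentrations.

The resulting list will speak only to diamide tolerance. Other oxidants and amino acid yield need their own experiments.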